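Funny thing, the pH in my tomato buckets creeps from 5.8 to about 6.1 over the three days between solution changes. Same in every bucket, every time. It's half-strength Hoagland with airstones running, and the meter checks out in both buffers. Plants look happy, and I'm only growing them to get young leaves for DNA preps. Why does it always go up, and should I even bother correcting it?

I wouldn't correct it. A drift from 5.8 to 6.1 is normal, sits comfortably inside the usual 5.5 to 6.5 range for tomatoes, and won't affect your DNA preps.

It goes up because Hoagland supplies all or most of its nitrogen as nitrate. Roots take up protons along with that nitrate, and absorb more anions than cations overall, which leaves the solution slightly more alkaline. Half-strength solution has little buffering, so the change shows readily. The airstones may add a little by driving off dissolved carbon dioxide, particularly if you use tap water. With the same recipe and schedule in every bucket, you'd expect the same rise each time.

Carry on starting at 5.8 and changing every three days. The drift may grow as the plants do, but I'd only act if it regularly passes about 6.5 or the youngest leaves turn yellow between the veins, which suggests iron is becoming less available. In that case, start nearer 5.6 or give each plant more solution.

For the preps, take small leaves that are still expanding, ideally early in the morning when starch is lowest. Pinching out the tops will give you a steady supply of young side shoots.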